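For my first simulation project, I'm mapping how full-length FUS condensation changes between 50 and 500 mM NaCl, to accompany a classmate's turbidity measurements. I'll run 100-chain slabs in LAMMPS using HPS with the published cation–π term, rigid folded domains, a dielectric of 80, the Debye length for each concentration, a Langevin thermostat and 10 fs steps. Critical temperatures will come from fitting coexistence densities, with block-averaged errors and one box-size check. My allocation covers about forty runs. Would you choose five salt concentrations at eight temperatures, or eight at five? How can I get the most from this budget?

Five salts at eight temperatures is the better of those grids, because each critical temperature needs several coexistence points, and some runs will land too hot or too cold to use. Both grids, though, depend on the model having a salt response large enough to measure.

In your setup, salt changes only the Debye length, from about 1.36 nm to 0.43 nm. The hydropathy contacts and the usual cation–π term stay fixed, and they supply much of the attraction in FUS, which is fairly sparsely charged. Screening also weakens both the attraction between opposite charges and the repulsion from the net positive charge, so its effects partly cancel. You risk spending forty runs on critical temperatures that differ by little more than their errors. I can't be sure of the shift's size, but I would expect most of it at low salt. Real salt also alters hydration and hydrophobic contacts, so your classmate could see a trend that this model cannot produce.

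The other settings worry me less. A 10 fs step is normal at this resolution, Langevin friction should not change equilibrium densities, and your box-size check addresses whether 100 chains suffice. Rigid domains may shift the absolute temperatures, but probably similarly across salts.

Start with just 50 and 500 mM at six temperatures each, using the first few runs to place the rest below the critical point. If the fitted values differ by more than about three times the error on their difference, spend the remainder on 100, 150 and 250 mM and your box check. If they don't, what would longer runs buy? They would sharpen a number set by the balance between charges and contacts, and nothing in your plan has tested that balance for FUS. A clear turbidity trend would be grounds to recalibrate it.

Simulation tests of this model suggest that its short-range attractions can swamp electrostatics, making a salt-sensitive protein look indifferent. A Coulomb term about four times stronger can restore an effect. No argument from your settings would give that number, and it is only lightly tested.

I would therefore spend the next twelve runs on the same two salts with a dielectric of 20, leaving the Debye lengths at 1.36 and 0.43 nm. Keep the new weight only if the difference is resolved and agrees in direction with your classmate's data. The last sixteen runs can then cover 100 and 200 mM and your box check. Show the original endpoints alongside, and explain that tuning supports a qualitative trend only.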